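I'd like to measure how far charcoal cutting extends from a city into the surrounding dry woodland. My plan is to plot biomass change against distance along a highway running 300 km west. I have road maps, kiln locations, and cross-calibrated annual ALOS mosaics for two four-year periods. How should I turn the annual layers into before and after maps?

Your gradient crosses the joins in a dataset collected piece by piece. Whenever position also determines the day of measurement, differences between days can pass for a spatial trend.

ALOS paths run roughly north to south, so your highway cuts across several. If a distant one was wetter in an early year, it will tend to show loss, and you could put the charcoal frontier at a path edge. Simple averaging only dilutes that error.

A soil moisture correction may not remove it either. The stripes can be weakly tied to moisture, probably partly because the mosaics arrive already adjusted. Let the year-to-year comparisons identify the bad acquisitions. Compute annual percentage change for every early–late pair, and separate each map into its path combinations. Use windows of about 240 km across track by 90 km along it, so that real cutting barely moves the statistics, and flag the segments that are local outliers. Drop an area from a pair when most windows flag it. Build your before and after maps with each year weighted by its surviving pairs, and check that loss around known kilns remains.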